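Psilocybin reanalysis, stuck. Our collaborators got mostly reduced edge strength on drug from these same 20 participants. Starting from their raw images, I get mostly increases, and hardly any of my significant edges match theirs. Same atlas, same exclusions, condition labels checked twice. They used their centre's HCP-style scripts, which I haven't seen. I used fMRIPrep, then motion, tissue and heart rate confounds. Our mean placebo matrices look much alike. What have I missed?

My best bet is that they used ICA-FIX, which is usual in HCP pipelines. Spatially structured artefacts can survive confounds like yours, and if the drug adds more of them, edges rise even though placebo matrices look alike. Under ketamine, ICA cleanup can turn mostly increases into mostly decreases. Psilocybin may behave similarly, but that needs testing.

Run ICA on each scan, check the noise labels in both conditions, and add the noise time courses to your confounds with nothing else changed. Compare the unthresholded drug minus placebo matrices, since significant edges overlap poorly with 20 people even when analyses broadly agree. If the sign flips, substitute phase-randomised copies of those time courses. If these flip it too, suspect signal loss from the extra regressors.

If ICA doesn't close the gap, I'd check these in order:

- They may have removed the global signal, which can turn brain-wide increases from breathing, arousal or neural activity into decreases. Suspect this if their placebo edges centre near zero and yours are positive. Add fMRIPrep's global_signal column and rerun.
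- They may have censored more strictly. See whether each person's mean increase tracks their change in displacement, then try censoring at 0.2 to 0.3 mm.
- They may define edge strength differently. HCP-style analyses often use partial correlations, which remove much of the shared signal. Absolute values matter too, since a negative edge moving towards zero is an increase for you but a loss of strength for them. Recompute with their definition.
- Filtering or surface versus volume extraction may differ, though these are less likely to reverse the sign. Match them last.

Ask for their scripts, including everything after preprocessing, and any FIX components and labels. Request parcel time series for a few participants too. If your connectivity code reproduces their matrices from those, the difference lies upstream.

If cleanup does explain it, I'd lean towards the ICA result, though both ICA and global regression can remove neural signal. Report the direction as pipeline-dependent and show each version, with global signal amplitude by condition. Heart rate regression and ICA leave much of the breathing effect behind, so add respiratory volume regressors if belt traces exist.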